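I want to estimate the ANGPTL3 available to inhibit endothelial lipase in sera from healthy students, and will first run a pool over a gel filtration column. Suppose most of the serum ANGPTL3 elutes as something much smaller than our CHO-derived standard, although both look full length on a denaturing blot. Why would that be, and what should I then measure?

That pattern is expected. Healthy serum contains chiefly full-length monomer, cultured cells release chiefly trimer, and denaturation hides the difference. Where the monomer arises is unknown: it might circulate, or form during clotting or storage. It probably cannot inhibit the lipase, so total readings can greatly exaggerate the active pool.

Measure trimers with 1G12 as both capture and detection antibody, against verified trimer, and assay ANGPTL3/8 separately. Before using stored serum, compare it with immediately assayed plasma from the same draw, checking trimer spike recovery. Choose fresh plasma if its trimer share is higher.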